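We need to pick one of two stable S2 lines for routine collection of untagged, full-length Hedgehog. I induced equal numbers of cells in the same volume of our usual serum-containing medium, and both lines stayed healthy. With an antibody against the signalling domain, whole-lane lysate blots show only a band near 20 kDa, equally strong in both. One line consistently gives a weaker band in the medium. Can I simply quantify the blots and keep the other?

A quick ranking could mistake poor maturation for poor release if the cells lacked enough cholesterol to cleave overexpressed Hedgehog. That would leave precursor near 45 kDa. Both your lysates contain only the mature 20 kDa form, so processing is already complete and extra cholesterol should offer little.

Proceed as you intended. Quantify equal volumes of medium on the same blot within its linear range, subtract background, and normalise to viable cell number. Average across your inductions, keep the higher-yielding line, and continue using your present medium.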